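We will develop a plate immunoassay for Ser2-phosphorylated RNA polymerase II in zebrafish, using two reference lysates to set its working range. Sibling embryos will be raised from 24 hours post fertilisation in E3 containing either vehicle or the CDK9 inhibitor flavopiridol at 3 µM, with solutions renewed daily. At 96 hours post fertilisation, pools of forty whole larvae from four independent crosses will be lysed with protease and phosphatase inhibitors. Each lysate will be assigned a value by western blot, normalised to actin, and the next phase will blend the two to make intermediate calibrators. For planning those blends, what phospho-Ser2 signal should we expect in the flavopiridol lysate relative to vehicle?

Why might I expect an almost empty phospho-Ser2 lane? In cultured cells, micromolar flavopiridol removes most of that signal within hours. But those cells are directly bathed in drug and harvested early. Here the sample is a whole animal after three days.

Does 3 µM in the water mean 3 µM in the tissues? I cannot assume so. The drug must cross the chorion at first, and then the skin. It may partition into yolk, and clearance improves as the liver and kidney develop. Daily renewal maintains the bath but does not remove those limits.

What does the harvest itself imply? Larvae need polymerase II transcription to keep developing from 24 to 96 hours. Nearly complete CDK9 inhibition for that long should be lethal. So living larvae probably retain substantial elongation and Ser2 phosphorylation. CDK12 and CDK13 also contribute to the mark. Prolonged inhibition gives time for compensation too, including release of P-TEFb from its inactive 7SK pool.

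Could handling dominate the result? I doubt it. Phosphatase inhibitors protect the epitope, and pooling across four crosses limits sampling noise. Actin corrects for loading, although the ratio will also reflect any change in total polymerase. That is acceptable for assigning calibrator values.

Could compensation close the gap altogether? That matters, because two equal lysates give nothing to blend. Reasoning only tells me it is possible. How far it goes has been measured experimentally. In larvae kept in 3 µM flavopiridol from 24 hours, phospho-Ser2 falls at first, then returns to about the vehicle level by 96 hours, even with daily renewal. Extra Cdk9 protein may be responsible, but that is unproven. The evidence for the timing is thin.

How would I check it? I would blot a small set of treated and vehicle siblings a few hours after dosing, then at 48, 72 and 96 hours post fertilisation. At each age, I would divide the treated phospho-Ser2 to actin ratio by the vehicle ratio.

What would the outcomes mean? A dip followed by a climb towards one means the drug worked and its effect faded, so the low lysate must come from the dip. No dip at any age means inhibition was never demonstrated, and the stock or delivery needs attention. Only a ratio still clearly low at 96 hours would justify your present harvest.

Expect roughly 100 percent of vehicle as planned, with no useful blending range. Collect both reference lysates at the earlier age with the deepest verified drop, and calculate the blends from those values.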